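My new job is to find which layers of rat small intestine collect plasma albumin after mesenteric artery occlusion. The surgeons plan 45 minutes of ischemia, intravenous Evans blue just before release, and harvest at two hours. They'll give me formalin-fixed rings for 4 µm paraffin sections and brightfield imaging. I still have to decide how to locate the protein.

The bowel may well look impressively blue, but I'll be examining a tiny fraction of its thickness after alcohol and xylene. A stain that dominates a whole specimen needn't be perceptible after that. Too short a light path could explain such a loss, and so could extraction. I don't know which matters.

I do know that in reperfused rat kidney, sections can retain blue blood while showing none of the dye that leaked. That evidence is qualitative and from another organ, so for gut it's a suspicion. If it carries over, I'd see blue submucosal vessels amid clear tissue and wrongly call the barrier intact.

I'll make albumin immunostaining the map, and ask for photographs of the fresh bowel to record gross leak. I can try the primary at 1:1000 overnight in the cold, titrating on shams, since normal gut has some interstitial albumin. Hemorrhagic villi will need peroxidase quenching and no-primary controls. On the first blocks I'll compare neighbouring immunostained and unstained sections. If excess albumin appears outside vessels where there is no blue, I'll read dye on slides solely as evidence of blood entry.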